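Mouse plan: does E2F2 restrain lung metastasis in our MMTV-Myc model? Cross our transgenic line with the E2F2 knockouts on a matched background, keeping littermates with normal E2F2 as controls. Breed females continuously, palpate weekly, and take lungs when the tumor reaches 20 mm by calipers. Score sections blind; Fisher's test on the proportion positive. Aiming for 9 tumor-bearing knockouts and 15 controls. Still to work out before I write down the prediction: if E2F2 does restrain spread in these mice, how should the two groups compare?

The MMTV promoter drives Myc in mammary epithelium and responds to the hormones of pregnancy and lactation, so continuous breeding keeps expression high and brings tumors on sooner. Myc-driven mammary tumors generally spread to the lung in only a minority of mice, which leaves room to see an increase. Collecting at 20 mm compares animals at a similar primary tumor size, even if E2F2 loss shifts the age of onset. Blind scoring then gives one yes-or-no result per mouse.

Could a difference be a quirk of our particular transgenic line? Lines do vary in insertion site, copy number and Myc level, and those can affect the baseline rate of spread. For that to create a false difference, though, the transgene would have to differ between the groups. These are littermates on a matched background carrying the same insertion, so its properties are shared. Whether the effect is equally large in other Myc models is a separate question, and it doesn't change the prediction for these mice.

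If E2F2 restrains spread, removing it should let more tumors establish lung deposits by the endpoint. With 9 and 15 animals, Fisher's test will pick up a large shift. As an illustration, 6 of 9 knockouts (67%) against 2 of 15 controls (13%) gives a two-sided p of about 0.02. A smaller shift, such as 4 of 9 against 2 of 15, gives roughly 0.15, so I'll report both proportions and the confidence interval for their difference along with the p value.

Prediction: a higher proportion of E2F2 knockouts than of littermate controls will have lung metastases at the 20 mm endpoint, with most controls negative. That result would support E2F2 acting as a restraint on lung metastasis in our MMTV-Myc model.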